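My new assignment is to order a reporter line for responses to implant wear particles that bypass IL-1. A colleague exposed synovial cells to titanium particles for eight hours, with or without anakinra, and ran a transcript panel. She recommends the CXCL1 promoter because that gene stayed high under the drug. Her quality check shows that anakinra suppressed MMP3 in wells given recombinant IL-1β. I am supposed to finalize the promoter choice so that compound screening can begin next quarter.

The whole screen depends on CXCL1 being independent of IL-1, and all I know is that anakinra suppressed MMP3. If CXCL1 saturates at a hundredth of the available IL-1, removing nine tenths of the activity leaves it fully on. I could end up paying for a very sensitive IL-1 reporter. The order will wait for these checks.

First, I will measure both transcripts at eight hours across serial dilutions of IL-1β, continuing until CXCL1 is back at baseline, even if that takes me below 1 pg/ml.

Second, I will estimate the blockade required. Effective ligand is L/(1 + B/K), where L is the IL-1β concentration, B is the anakinra concentration and K is its dissociation constant. That value must land near the foot of the CXCL1 curve. Locating the inhibited MMP3 level on the MMP3 curve will tell me roughly how much activity her dose left behind.

Third, and most important, I will titrate anakinra against enough IL-1β to induce CXCL1 fully and cover what the cells plausibly encounter. I want a nontoxic dose that brings CXCL1 itself close to baseline.

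Fourth, I will run vehicle, particles and IL-1β, each with and without that dose. If IL-1β still induces CXCL1, an unchanged particle response only lets me write that adequate blockade was not shown and IL-1 may contribute.

Fifth, I will knock down IL-1β and assay the protein in lysate and medium. Scant secretion will not clear it, and a partial knockdown could still leave enough to saturate the gene. If only knockdown lowers CXCL1, I must consider incomplete blockade, intracellular action or off-target effects.

If particles still induce CXCL1 fully while the IL-1β control is shut down, I have support for receptor independence in these conditions, and I will place the order.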